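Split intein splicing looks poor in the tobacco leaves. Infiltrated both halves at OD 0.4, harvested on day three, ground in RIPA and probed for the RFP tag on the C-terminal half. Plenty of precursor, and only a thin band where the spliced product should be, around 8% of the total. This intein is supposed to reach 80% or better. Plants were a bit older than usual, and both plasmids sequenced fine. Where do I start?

Start by checking that the N-terminal half is actually there. An RFP blot only shows the C-terminal half, and if its partner is scarce, most of it will remain as precursor however good the intein is.

1. The N-terminal half is limiting. Probe for it if you can, and infiltrate N to C ratios of 1:1, 3:1 and 8:1, holding N at OD 0.4 and lowering C. If the spliced fraction climbs, you have your answer. If N is undetectable, try a fresh Agrobacterium transformant, then a solubility tag. Use expanded leaves on plants four to five weeks old, include p19 at OD 0.1 to 0.2, and harvest on days two to five.
2. The junctions or locations are wrong. Correct sequencing doesn't guarantee a workable design. The first C-extein residue must be the intein's native Cys, Ser or Thr, and the next two often matter greatly. Restore about three native residues on each side, and check that both halves go to the same compartment. Suspect this if both are abundant and the ratio makes no difference.
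3. The blot is misleading you. A large product may transfer poorly or be lost in the RIPA pellet. Grind frozen tissue straight into SDS buffer, which also stops splicing in the extract, and use a wet transfer. Boiling splits many RFPs at the chromophore, so compare with an unheated aliquot scanned for in-gel fluorescence. Check too that your precursor isn't really RFP-tagged extein released by cleavage without ligation, which would point back to the junctions.

I'd put the ratio series, each half alone and, if available, a construct encoding the finished product on the same leaf, repeated over three plants. That last control shows you where the product runs and whether it is stable. Should splicing stay low, coexpress both halves from one T-DNA, then try another split site or a fast intein such as gp41-1.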